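Valinomycin helps test whether an enzyme moves charge across a membrane: it removes the opposing voltage, so turnover should rise. But it can also inhibit a nitric oxide reductase directly, hiding that rise. An inference drawn from a reagent's known action fails when an uncounted action affects the same measurement.

**Exercise**

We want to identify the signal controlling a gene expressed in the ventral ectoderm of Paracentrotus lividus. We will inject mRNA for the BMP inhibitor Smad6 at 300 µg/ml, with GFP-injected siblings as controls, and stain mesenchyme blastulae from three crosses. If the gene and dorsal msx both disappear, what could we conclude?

**Solution**

Once again, one reagent is being asked to identify one process, although anything else it inhibits could decide the result. Smad6 matches valinomycin, and its uncounted action is suppression of the Nodal response. Here that could create a false positive, making a Nodal target seem BMP-dependent.

We could conclude only that the gene is Smad6-sensitive. Below about 180 µg/ml, Smad6 is BMP-selective and expands the ciliary band marker onecut/hnf6 dorsally. Above about 220, it also silences Nodal targets, probably through related machinery, and that marker fills the ectoderm. Repeat across both ranges, staining for chordin at swimming blastula. Call the gene BMP-dependent only if it disappears with msx while chordin persists, and confirm this in BMP2/4 morphants.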